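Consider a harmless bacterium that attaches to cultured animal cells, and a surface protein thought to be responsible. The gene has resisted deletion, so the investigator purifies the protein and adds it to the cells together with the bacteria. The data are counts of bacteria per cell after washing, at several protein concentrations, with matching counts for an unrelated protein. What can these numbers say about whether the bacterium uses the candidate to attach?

A counted bacterium can be held in two ways. Set control attachment to one, let s be the share that depends on the candidate's host sites, and let q be the fraction of those sites occupied by added protein. In a simple model, native attachment becomes 1 − sq. If the added protein also binds bacteria, occupied sites become new anchors and contribute b. The ratio to control is therefore

R = 1 − sq + b.

Blocking can subtract at most one, whereas b can reach ten or more. A real adhesin can thus raise R, and this single measurement cannot separate s from b.

To eliminate b, express the ligand-binding domain alone and verify by flow cytometry that it binds host cells while bacteria stay at antibody-only background. Then R = 1 − sq, and at saturation 100 × (1 − R) estimates the percentage of attachment that needs those sites.

Run the full-length protein in parallel at matching doses to expose b. Its R exceeding one while the fragment's falls below one supports both bridging and a role in attachment. Because s describes sites that paralogs may also use, assigning it to one gene still requires genetics.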